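Anyone knocking down the chromatin enzyme NSD1 would assume that their cells make it, since most cells do. I read today that the liver cancer line HepG2 has almost none of its RNA. Silencing it there probably gives only noise, easily mistaken for poor transfection or for another enzyme taking over.

Wheat geneticists have a related problem. They locate a marker by seeing whether it vanishes from lines missing part of a chromosome. The standard line 1AL6 keeps some markers it should have lost, possibly because that DNA moved elsewhere, so they get mapped too near the centromere.

In both, a trusted stock has a peculiarity of its own, and it gets read as a finding. Now for my own job.

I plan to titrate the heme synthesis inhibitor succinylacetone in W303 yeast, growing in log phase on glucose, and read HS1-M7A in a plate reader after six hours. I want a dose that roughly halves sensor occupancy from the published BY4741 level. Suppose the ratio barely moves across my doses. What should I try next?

I would be tempted to add more drug, but my expected starting point comes entirely from one stock. BY4741, like other S288C derivatives, has a partly disabled HAP1 gene. It is my 1AL6, the odd reference, while an empty sensor would be my NSD1, with nothing left to remove. I could call an effective dose useless. Unlike the HepG2 user, though, I needn't change cells, because mine are the intact ones.

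The direction is something I had to look up. M7A's familiar 20–50% occupancy reflects defective Hap1. With functional Hap1, W303 has much less free heme without being deficient, and M7A is usually nearly empty. The high-affinity HS1 sits near 70%, though that figure rests on few cultures.

So I will read both sensors in untreated W303, calibrated against heme-depleted cells and permeabilized, hemin-saturated cells. If M7A is at a few percent and HS1 is well loaded, I will repeat the same doses with HS1, which should have room to fall.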